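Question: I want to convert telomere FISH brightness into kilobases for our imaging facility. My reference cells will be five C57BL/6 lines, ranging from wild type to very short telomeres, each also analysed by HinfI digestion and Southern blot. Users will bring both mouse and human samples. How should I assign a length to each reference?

Best answer: Check whether your reference method counts anything that you don't mean to count. When a readout pools the target with something else, the target comes out too high. Ordinary quantitative PCR, for example, pools a gene's message with any RNA from the opposite strand, and so possibly makes a thymus transgene look more widely expressed than it is.

FISH responds to repeats, but position on a blot reflects repeats plus the neighbouring subtelomere. In your strain, HinfI leaves approximately 10 kb of that neighbour attached, far more than in humans. A mouse line level with human cells on a gel thus has much shorter tracts, and raw means would pass the inflation on to every user.

Fix the values before anyone uses them. Quantify the five digests fluorometrically, load them equally on a single pulsed-field gel, and probe the denatured DNA. Regress mean fragment length on total lane signal, and confirm that the plot is straight. Its intercept at zero signal estimates the subtelomeric portion. Assign each reference its mean minus that intercept.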